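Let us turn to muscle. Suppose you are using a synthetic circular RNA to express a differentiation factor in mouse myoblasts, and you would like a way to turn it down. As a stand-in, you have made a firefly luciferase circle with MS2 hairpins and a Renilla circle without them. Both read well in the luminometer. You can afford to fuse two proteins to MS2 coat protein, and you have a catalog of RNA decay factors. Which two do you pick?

Most of you would strike out everything that works on caps or tails and start with YTHDF2, which has a known role in circle decay. You would have just discarded CNOT7 and DCP1A, the two I want you to pick. Tether either to a synthetic circle and output can fall more than tenfold. With YTHDF2, expect less than twofold, though that is a loose comparison drawn from plasmid-derived circles.

How can that be? They may recruit other repressive machinery, but this is unproven. CNOT7 represses even with its active site disabled, while DCP2, which actually removes caps, can do nothing useful. So let measured activity choose for you.

Transfect capped, tailed effector mRNA with your RNase R-treated firefly and Renilla circles at 6:1:1. Two days later, divide firefly/Renilla by the ratio obtained with Flag-MCP, a neutral coat protein fusion. You hope for about 0.1 or less, with steady Renilla and no repression once the hairpins are removed. The evidence is slim and comes from human cell lines, so your myoblasts need this test. And remember that less light does not prove the RNA was destroyed.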